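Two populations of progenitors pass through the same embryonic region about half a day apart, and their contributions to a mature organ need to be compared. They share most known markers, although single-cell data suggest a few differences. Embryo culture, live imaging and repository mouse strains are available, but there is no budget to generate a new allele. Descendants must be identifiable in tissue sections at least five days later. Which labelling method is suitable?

Use an existing CreERT2 line for a shared marker, crossed to a permanent reporter such as Ai14, and identify the first population's descendants by their loss of label as a single 4-hydroxytamoxifen (4-OHT) pulse is delayed. An early pulse can label both populations, and may even favour the second if driver expression rises. Dyes and photoconversion dilute out, and embryo culture won't reliably cover five days.

1. Choose a repository driver that is expressed as cells pass through the region and then switches off. Otherwise the late pulse will label both populations.
2. Start at about 25 mg/kg 4-OHT intraperitoneally and titrate down. It acts mostly within 12 hours, whereas tamoxifen lasts a day or more.
3. Use two-hour matings to tighten staging, and dose separate litters at roughly six-hour steps, from the start of the first wave to the end of the second.
4. Collect some embryos a day after each pulse to check what was labelled, using HCR for the single-cell differences. Include vehicle controls for leakiness.
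5. Count descendants in sections at the same final age, from at least three litters per pulse. Plan on caesarean delivery and fostering for postnatal stages, as treatment can impair birth.

Compare Cre levels between waves by oestrogen receptor staining, since weak recombination can mimic a small contribution.

If the waves overlap too much or their descendants intermingle, look for an existing CreERT2 line for a gene the second population lacks, which becomes the better choice if its specificity holds up in situ. Dye labelling in culture is a useful independent check of when each wave passes.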